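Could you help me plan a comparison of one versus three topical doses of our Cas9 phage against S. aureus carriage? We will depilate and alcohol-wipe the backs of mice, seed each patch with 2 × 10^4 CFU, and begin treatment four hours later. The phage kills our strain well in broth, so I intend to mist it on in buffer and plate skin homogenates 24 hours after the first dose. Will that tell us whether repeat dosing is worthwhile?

Change how you apply the phage before you compare schedules. Misted onto mouse skin in buffer, a Cas9 phage that works in broth gives no detectable drop in S. aureus, even at 500 particles per bacterium. That same dose lowers counts when swabbed on in hydrogel. The likely reason is that the mist dries before the bacteria can make Cas9 and its guide RNA. With your present plan, you risk comparing two ineffective schedules.

1. Mix the phage into hydrogel so that each application delivers 1 × 10^7 particles, an MOI of 500 for your inoculum. Dynarex gel works with ϕSaBov-Cas9-nuc, while other pairings need checking.
2. Swab every mouse at all three times, giving the single-dose group blank gel at the last two so that moisture and rubbing are equal.
3. Match each schedule with a group given non-targeting phage in the same gel.
4. Note whether the patches stay moist for as long as your phage takes to kill in broth.

Run both schedules in gel, and choose between them by each one's reduction against its own control at 24 hours.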